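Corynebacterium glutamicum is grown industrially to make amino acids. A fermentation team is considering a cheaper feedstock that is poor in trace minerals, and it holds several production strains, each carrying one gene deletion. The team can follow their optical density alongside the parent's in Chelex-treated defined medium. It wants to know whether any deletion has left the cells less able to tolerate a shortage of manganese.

Most people would drop manganese from the trace mix and keep the rest. To see why that can fail, consider what sets the density.

1. Growth requires enzymes loaded with metal, and many accept manganese or iron. As a rough model, usable supply = manganese + substituting iron + preculture stores.
2. A sensitive mutant falls behind when supply is below its need. Just 1 µM iron can close that gap.
3. Exposing the gap therefore means minimizing all three terms. Preculture overnight in treated medium with 1 mM MgCl₂ and 100 µM CaCl₂ but no manganese, iron or zinc, then dilute 1:100 into the same base.
4. To identify what helps, add each omitted metal separately at 1 µM, and all together as a control.
5. Dividing removes effects shared by both strains, so calculate R = mutant OD / parent OD, blank-corrected, before the plateau. Keep strains whose low R approaches one with manganese, even if iron works too.
6. Several shortages leave specificity open. Test whether losing the manganese importers aggravates the defect, against the importer-deficient parent.

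The substitution model is untested, and masking is known for one gene in another species. The iron cultures check for it here.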